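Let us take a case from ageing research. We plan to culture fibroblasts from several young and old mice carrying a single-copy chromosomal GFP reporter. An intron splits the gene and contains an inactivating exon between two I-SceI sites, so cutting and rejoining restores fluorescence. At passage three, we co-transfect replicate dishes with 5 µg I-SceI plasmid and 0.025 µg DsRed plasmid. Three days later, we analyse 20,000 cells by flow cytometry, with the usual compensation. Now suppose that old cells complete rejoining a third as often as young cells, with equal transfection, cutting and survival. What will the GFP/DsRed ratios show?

I picture a fibroblast taking up both plasmids, recovering for some hours and then making I-SceI. Its reporter is cut, the inactivating exon drops out, and rejoining lets it accumulate GFP over the next day or two. Splicing tolerates small junction errors, and the repair is permanent, so harvesting will not erase the signal.

I wonder whether repeated cutting could let old cells catch up. That would require most reporters to be converted, pushing both groups towards a ceiling. With transient nuclease expression, usually only a minority turn green, and the stated difference is already in completed rejoining.

Meanwhile, a young cell probably divides more often. Its daughters inherit the repaired gene but share out the scarce DsRed plasmid, which could raise the young ratio. However, green and non-green cells both divide, and stable DsRed protein should keep most red daughters detectable over three days. I would expect a small shift beside a threefold difference.

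I therefore expect the old cells' GFP/DsRed ratio to be about one third of the young cells' ratio. If young cultures gave 0.9, for example, old ones would give roughly 0.3, reflecting their relative rejoining frequency.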